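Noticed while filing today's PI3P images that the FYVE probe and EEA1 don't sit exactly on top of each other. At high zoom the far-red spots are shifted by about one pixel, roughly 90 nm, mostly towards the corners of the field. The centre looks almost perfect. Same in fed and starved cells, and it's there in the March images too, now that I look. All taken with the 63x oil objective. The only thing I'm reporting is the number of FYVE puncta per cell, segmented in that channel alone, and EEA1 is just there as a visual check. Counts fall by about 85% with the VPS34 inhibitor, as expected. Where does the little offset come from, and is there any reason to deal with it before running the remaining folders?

This is almost certainly lateral chromatic aberration, and you can run the remaining folders unchanged. The optics magnify each wavelength slightly differently, so the channels agree at the centre and separate towards the corners. One pixel is ordinary for a 63x oil objective.

Your counts use only the FYVE channel, so its alignment with EEA1 cannot affect them. The shift is also too small to spoil your visual check, and the 85% drop with VPS34 inhibition supports that you're counting PI3P structures.

If you later want to quantify colocalisation, image multicolour beads with the same optics and use them to register the channels, allowing for scaling as well as translation.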